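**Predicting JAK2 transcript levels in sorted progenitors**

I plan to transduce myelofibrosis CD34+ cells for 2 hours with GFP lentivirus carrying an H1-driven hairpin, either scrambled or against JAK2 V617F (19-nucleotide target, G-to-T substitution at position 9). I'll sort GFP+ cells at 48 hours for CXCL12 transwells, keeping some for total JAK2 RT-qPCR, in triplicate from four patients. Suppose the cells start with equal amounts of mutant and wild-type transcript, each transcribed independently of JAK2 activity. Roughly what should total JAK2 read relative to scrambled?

Let's draw the scrambled sample as 50 units of mutant transcript and 50 of wild type. Our PCR counts both, and since transcription is independent of JAK2 activity, losing mutant signalling won't feed back on either. Both arms get virus, culture and sorting, so those effects should largely cancel.

Can we really carry the wild-type 50 across unchanged? The alleles differ by only one base, and hairpins often tolerate a mismatch. Here, though, position 9 of a 19-nucleotide target faces roughly position 11 of the guide, right at the Argonaute cleavage site. The guide has an A to pair with the mutant U, so on wild-type RNA it meets a G. That bulky purine-purine mismatch should strongly impair slicing, and it stays fairly central even if processing shifts the guide by a base or two. With 80% mutant knockdown, we would need to lose over a fifth of the wild type to push the total below half. Some leakage is possible, but we would expect less than that.

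The other difference that might not cancel is that only the targeting hairpin removes a growth signal. That could deplete mutant cells or shift our reference genes. But at 48 hours, much of the time has gone on reverse transcription, integration and hairpin expression, leaving little for selection. With viable cells and stable reference genes, this should be a small correction. The early harvest is more likely just to leave knockdown incomplete.

So we expect total JAK2 at roughly 60 to 70% of scrambled, assuming the hairpin removes about 60 to 80% of the mutant transcript. Even perfect allele-specific silencing would leave 50%, so a modest drop is what success looks like. An allele-specific assay would confirm which transcript was lost.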